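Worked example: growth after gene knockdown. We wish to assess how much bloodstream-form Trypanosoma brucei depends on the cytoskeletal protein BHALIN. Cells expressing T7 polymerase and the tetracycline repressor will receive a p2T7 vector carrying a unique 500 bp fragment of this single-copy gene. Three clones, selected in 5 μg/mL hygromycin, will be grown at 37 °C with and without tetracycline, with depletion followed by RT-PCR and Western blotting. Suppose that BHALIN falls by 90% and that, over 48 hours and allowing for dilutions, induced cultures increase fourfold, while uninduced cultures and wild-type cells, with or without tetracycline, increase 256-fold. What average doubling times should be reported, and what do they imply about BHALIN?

Report average doubling times of 24 hours for induced cells and 6 hours for all controls. BHALIN is therefore needed for normal bloodstream-form proliferation in culture.

A fourfold increase is two doublings (48/2 = 24 hours), whereas 256-fold is eight (48/8 = 6 hours). These are net population averages, so they include any cell death.

Could the RNA be silencing something else? That would generally require substantial sequence identity with another transcript, which is unlikely for a unique fragment of a single-copy gene. The wild-type controls exclude tetracycline toxicity, and the blot confirms depletion. Losing 90% of BHALIN thus cuts the average growth rate to a quarter of normal.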